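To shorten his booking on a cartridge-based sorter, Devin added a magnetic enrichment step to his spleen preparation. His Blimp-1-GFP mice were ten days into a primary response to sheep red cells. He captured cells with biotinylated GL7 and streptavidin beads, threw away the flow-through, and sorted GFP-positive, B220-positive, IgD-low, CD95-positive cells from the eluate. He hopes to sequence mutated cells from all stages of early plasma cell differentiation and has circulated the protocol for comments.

The column acts as a GL7 gate before the sorter sees anything. Germinal center cells appear to lose GL7 as Blimp-1 rises, so Devin's flow-through probably contained mutated cells from the later stages he wants. No adjustment at the sorter can recover them.

He should omit the GL7 capture and use GL7 as a fluorescent stain. Within B220-positive, IgD-low, CD95-positive cells, he should plot it against GFP, set the GFP threshold with wild-type germinal center cells, and divide the positives into dim and bright. He should collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Taking every GFP-positive cell would also fail, because GL7-negative dim cells are mostly germline. Conventional B220-intermediate, CD138-positive plasma cells should stay out too, as few are mutated this early.

The size of his loss has to be measured, so he should stain the flow-through from a spare aliquot. Support for these gates is limited, and he should sequence a few cells from both kept and rejected fractions, using follicular B cells to establish background error.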